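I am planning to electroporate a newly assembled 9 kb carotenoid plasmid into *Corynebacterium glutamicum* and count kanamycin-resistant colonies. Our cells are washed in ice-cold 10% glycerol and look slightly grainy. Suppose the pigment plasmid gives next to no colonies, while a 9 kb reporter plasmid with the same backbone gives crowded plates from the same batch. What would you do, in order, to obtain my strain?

Wash temperature deserves attention when cold-prepared cells transform poorly in general. The known example is fresh *Nocardia cholesterolicum* NRRL 5767, which gives many more transformants when washed at room temperature. In your case, a plasmid of equal size would be transforming the very same cells well. That shows the cells, pulse and selection work, grainy or not, and points to the construct or its DNA.

1. Keep your cold washes and pulse settings, so that you retain a working reference.
2. Measure both plasmids with a fluorescent DNA assay and run them on a gel. Absorbance alone can overstate the amount when RNA is present, and it won't reveal degradation.
3. Digest the carotenoid plasmid to check its size and arrangement, then sequence it. Pay particular attention to the replication origin, resistance gene and assembly junctions.
4. If you find an error, choose another clone or rebuild the plasmid before using more cells.
5. Purify a new batch of the correct plasmid from the same cloning host used for the reporter, because methylation can affect transformation. Elute in water to limit salt carryover.
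6. Pulse three aliquots from one cell batch, giving one the new preparation, one an equal amount of reporter plasmid and one no DNA. Recover and plate them identically.
7. Count the colonies and confirm several pigment-plasmid candidates by PCR across the insert. Streak the positives to single colonies and save them.
8. If clean, correct DNA still fails while the reporter succeeds, consider whether the insert burdens the cells or is cut by their restriction enzymes. A weaker or inducible promoter is a reasonable way to test for burden.

Carry on preparing the cells cold, and put your effort into the carotenoid plasmid.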